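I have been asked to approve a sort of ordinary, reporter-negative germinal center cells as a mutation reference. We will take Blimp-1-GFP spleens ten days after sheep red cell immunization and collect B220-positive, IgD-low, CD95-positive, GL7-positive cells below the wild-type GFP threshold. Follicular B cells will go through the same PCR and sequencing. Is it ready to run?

Most people would worry about polymerase errors posing as mutations, but the follicular cells will measure that background.

I pause instead at the fixed marker requirement. A rule like that undercounts whenever the target includes a class without the marker. With Blimp-1-expressing cells it does, apparently because they shed GL7 while differentiating. For them I would keep the mutated GL7-low bright cells and discard the mostly germline GL7-negative dim ones.

Both groups express the reporter, though, and neither belongs in this reference. I want the ordinary reporter-negative population, precisely the cells that the standard gate describes. I'll approve the plan unchanged, sort those GL7-positive cells, and report their mismatches per hundred bases assessed beside the follicular background.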